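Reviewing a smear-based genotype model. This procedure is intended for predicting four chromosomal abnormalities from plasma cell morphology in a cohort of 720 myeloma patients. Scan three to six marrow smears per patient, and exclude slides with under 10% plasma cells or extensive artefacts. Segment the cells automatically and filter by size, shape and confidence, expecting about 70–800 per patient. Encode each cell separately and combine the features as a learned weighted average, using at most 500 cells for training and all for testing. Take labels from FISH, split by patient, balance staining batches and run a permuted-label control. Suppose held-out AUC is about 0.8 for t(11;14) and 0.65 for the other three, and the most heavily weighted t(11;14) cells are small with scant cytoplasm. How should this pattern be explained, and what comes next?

I first want to know what separates the FISH-positive and FISH-negative patients besides cell appearance. Cell yield is a candidate, since subtypes may differ in marrow infiltration or in how readily their cells are segmented. But a weighted average is normalised, so 700 cells give much the same summary as 100 cells from the same population, only with less noise. The model receives no direct count, and the training cap further narrows the range. To produce an AUC of 0.8, yield would have to differ strongly by genotype and also leak through that averaging. I think that is unlikely, and using all cells at testing should mainly steady the estimate.

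I also wonder whether the small, heavily weighted cells could be lymphocytes admitted by the segmentation. Staining balance and permuted labels would not expose that. However, contaminating lymphocytes would have to be consistently enriched in t(11;14) patients, on slides that all contain at least 10% plasma cells. There is a much simpler explanation, because t(11;14) myeloma is well known for small, lymphoplasmacytoid cells with scant cytoplasm. If the filters lose some of those cells, I would expect the contrast to shrink.

I therefore read the pattern as the model recovering the real t(11;14) phenotype. The AUCs of about 0.65 suggest that the other abnormalities have weaker or less consistent morphological correlates, possibly shared features of aggressive disease. Next I would have a haematopathologist review the top-weighted cells, and test how much of the prediction cell size and nuclear-to-cytoplasmic ratio explain, since weights alone do not show which features drive it. Then I would validate the frozen model on another centre's smears. The t(11;14) prediction might help prioritise FISH, but none of the four is accurate enough to replace it.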